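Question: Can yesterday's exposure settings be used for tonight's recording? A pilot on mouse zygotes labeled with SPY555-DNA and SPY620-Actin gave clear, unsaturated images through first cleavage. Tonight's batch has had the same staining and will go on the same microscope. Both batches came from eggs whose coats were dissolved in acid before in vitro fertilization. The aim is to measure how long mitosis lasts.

Yes, reuse them. Exposures can fail to carry over when they are chosen on zygotes with an intact zona pellucida and then applied to zygotes stripped with acid Tyrode's, which reportedly label much more brightly with these dyes. Here, both batches lost the zona in the same way before staining, so the pilot already represents tonight's embryos and there is nothing left to remove. Load the saved settings, make the usual check that the first stack leaves headroom for condensed chromosomes, and begin the recording.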